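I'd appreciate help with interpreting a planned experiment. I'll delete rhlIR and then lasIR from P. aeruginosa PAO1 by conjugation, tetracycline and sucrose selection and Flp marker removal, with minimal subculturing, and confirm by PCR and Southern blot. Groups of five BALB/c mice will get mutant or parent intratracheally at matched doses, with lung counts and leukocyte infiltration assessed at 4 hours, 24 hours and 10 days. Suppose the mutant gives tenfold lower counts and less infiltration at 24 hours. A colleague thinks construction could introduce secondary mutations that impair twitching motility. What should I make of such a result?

Your colleague's mechanism is possible. Each single-colony step can fix a bystander mutation, PCR and Southern blotting would miss a point change elsewhere, and losing type IV pilus function can reduce lung infection. Las and Rhl are not themselves required for twitching, so a clear defect would suggest a second lesion.

To explain your result, though, such a mutation would have to arise, be carried through one of a few colony picks, and account for much of a tenfold difference. Chance hits are rare over so few generations. Selection during prolonged culture of quorum-sensing mutants is the more credible route, and your minimal subculturing limits it. Meanwhile, the intended deletions already reduce elastase, rhamnolipid and pyocyanin, which damage tissue and impede clearance. That is ample to explain an effect of this size.

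I would read the result as showing that Las/Rhl signalling contributes to early bacterial survival in the lung, with a secondary twitching defect an unlikely explanation. An overnight stab assay beside the parent would cheaply address your colleague's point, and complementation would formally secure the attribution. The reduced infiltration may simply follow the lower burden, and the double deletion cannot tell you which system matters more.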